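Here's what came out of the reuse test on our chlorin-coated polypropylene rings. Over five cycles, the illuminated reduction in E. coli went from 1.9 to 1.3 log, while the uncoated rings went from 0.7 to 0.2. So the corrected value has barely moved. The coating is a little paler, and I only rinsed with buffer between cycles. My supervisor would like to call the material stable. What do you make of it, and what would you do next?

I wouldn't call it stable yet, because the subtraction may be hiding a real decline. The uncoated loss is probably attachment, and a coating replaces the surface that cells touch. Some hydrophobic sensitizer coatings capture almost none. If yours behaves that way, there is little to subtract, and killing fell from about 1.9 to 1.3 log. That means four times as many survivors, which fits the fading. Only coated rings run in the dark can tell you.

The fall in the controls also needs explaining:

- Most likely, buffer rinsing left cells and organic residue that reduced attachment to the bare rings. Cleaning should restore it.
- The lamp output or sample temperature may have drifted, so measure both at the sample position.
- Later cultures may have been denser or hardier. Check the starting counts and standardize the growth phase.

Next, compare fresh, used and cleaned used rings, coated and uncoated, lit and dark, with one inoculum and ideally on three days. Clean with mild detergent and rinse thoroughly, trying a spare ring first. If fresh uncoated rings give 0.7 again, reuse caused the drift, whereas 0.2 points to the assay. Calculate activity as the coated lit minus dark log reduction, less the same difference for uncoated rings. If used coated rings match fresh ones on that measure, you have good evidence of retained activity.

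Also measure the chlorin's red band on the rings and in the used buffer, since chlorin in the buffer indicates leaching and loss without it suggests bleaching. For now, write that the illuminated reduction fell from 1.9 to 1.3 log over five cycles, with visible fading, and report the uncoated losses separately.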